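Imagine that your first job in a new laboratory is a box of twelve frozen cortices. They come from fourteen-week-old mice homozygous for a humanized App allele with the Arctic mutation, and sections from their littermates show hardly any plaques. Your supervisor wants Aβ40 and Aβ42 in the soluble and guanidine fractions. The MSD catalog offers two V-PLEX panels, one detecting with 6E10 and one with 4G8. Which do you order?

Many of you will look up the epitopes, see that Arctic sits where 4G8 binds, and order 6E10. I would start with 4G8. Changing one residue need not stop an antibody binding, and sensitivity also depends on background, access to the site and which peptide forms are there. In young brain like this, 4G8 can come out ahead.

That preference rests on one laboratory's word, and the margin is unknown, so get both kits if you can. Pool a little of each cortex extract, keeping the fractions apart. Dilute stepwise from neat for the soluble pool and from 1:20 for the guanidine pool, with matching guanidine in your standards. For each peptide, ask which kit stays quantifiable furthest down the series while remaining linear and recovering a spike. Synthetic peptide in buffer cannot answer that.

Does the mutation still matter? Yes, because your winner may read low. Report Aβ42/Aβ40 too, since a detection factor shared by both peptides divides out, and calibrate with Arctic peptides before calling any concentration absolute.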